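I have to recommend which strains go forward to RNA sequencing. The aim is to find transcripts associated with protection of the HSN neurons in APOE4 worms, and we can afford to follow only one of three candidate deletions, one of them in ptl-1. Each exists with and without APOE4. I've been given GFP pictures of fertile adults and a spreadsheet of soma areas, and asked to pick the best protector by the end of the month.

Pictures like these are produced by several things at once: the neuron's health, the reporter's brightness and any larvae moving inside the mother. Removing ptl-1 yields a larger-looking, dimmer soma even when egg laying is fine. If I rank by that spreadsheet, we could sequence the wrong strain.

The more informative structure is the roughly 11 µm of axon leading to the vulval muscles. APOE4 makes it crooked more often, and ptl-1 deletion partly prevents that. I need fresh animals to score it.

First, I'll put every imaging group, controls included, on FUdR at mid-to-late L4. Simply dropping bagged mothers from the old pictures would remove the sickest animals. On adult day 3, I'll photograph 80–100 per genotype and code the files.

Second, I'll train my eye on controls. A little over half should have a thick forward segment that turns squarely toward the ventral cord, and the others a thin, direct ventral one. Both pass. An added 90° turn, an odd 45° stretch or a forward hook fails, however continuous the axon.

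Third, I'll divide failures by axons scored, compare strains by chi-squared test, and trace lengths, expecting affected axons to run longer.

Fourth, I'll separately count blebbed, beaded or absent processes and missing cells. These can be informative by day 3 but aren't dependable. Faint GFP can mimic loss, so I'll look for missing somas with differential interference contrast.

Fifth, I'll measure bagging in untreated siblings. Only a score that orders strains similarly, with deletion-only animals near control, gets a say in my recommendation.

Last, I'll inspect L4 and day 1 worms and measure soma distance from vulva and cord. Early defects or displaced somas would suggest faulty development, whereas later onset supports age-related dysmorphia.

My memo should say that this approach rests on one laboratory's population-level evidence and does not establish neuronal death.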